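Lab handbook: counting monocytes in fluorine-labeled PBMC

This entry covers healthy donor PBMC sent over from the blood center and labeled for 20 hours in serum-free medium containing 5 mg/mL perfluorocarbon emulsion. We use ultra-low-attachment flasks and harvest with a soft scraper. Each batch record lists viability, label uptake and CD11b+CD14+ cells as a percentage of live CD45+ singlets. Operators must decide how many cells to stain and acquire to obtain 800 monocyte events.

Most people begin with the donor's usual monocyte percentage and collect two to four times the events it implies. That falls short because labeling can lower the measured percentage around tenfold, even with our flasks and scrapers.

1. Measure monocytes in an unlabeled culture handled identically. Culture and harvest affect composition too, so fresh blood is the wrong reference.

2. Multiply that frequency by 0.06–0.12. This tells you how small a population to expect. A 4% control predicts roughly 0.2–0.5%.

3. Calculate live events as target / (control fraction × 0.05). The factor sits just beneath the expected range to protect against a shortfall. For this donor, 800 / (0.04 × 0.05) is 400,000. This step matters most.

4. Divide by viability and by the proportion retained through staining and gating, since many cells never become usable events. At 0.90 and 0.60, stain about 740,000. Use 800 monocytes as the stopping gate where available.

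5. Before a new series, run paired cultures from several donors, including the delivery delay. Substitute a factor slightly below the lowest labeled-to-unlabeled ratio, because the default has only narrow experimental support.

6. Record absolute monocyte yields and percentages for both cultures. Viability, uptake and even T cell stimulation can all pass despite poor monocyte recovery.

7. Inspect the emptied flask and stain a further cold EDTA rinse. Monocytes found there indicate adherence. This is a diagnostic, as no harvesting remedy has been validated.

8. Include HLA-DR with CD33 or CD64. Preserved monocyte numbers with dim CD14 indicate marker loss. Both checks are needed because the mechanism is unresolved.

9. Flag batches with physical losses. Extra events improve precision but cannot make the remaining cells representative.

Do not use these factors for lymphocytes, total CD11b+ cells or CD11b+CD16+ cells. Pilot purified monocytes, shorter incubations and different labels separately.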